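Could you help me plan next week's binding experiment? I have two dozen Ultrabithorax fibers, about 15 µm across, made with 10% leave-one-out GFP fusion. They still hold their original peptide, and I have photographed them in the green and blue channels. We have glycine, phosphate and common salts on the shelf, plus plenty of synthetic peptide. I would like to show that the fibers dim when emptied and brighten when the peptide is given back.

A dark fiber may have pockets that are empty but inaccessible. The vacant site has negative residues around it, and these appear to cling to positively charged Ultrabithorax. Ordinary low-salt buffers can therefore give you the dimming without the recovery, so keep the salt high through both stripping and refolding.

1. Strip in 100 mM glycine-HCl, pH 2.0, with 1.25 M NaCl.
2. Wash three times in 100 mM sodium phosphate, pH 8.0, also with 1.25 M NaCl.
3. Leave half the stripped fibers overnight at 25°C with 120 µM peptide in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0. Give the others buffer only.
4. Scale green intensity by diameter and blue dityrosine intensity, and then by the untreated value.

Stay within 1.0–1.25 M for the first two steps, because 0.5 M is unlikely to permit rebinding and 1.5 M leaves too much glow. That window is only lightly tested. If neither half brightens, add salt, and if both stay bright, reduce it.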